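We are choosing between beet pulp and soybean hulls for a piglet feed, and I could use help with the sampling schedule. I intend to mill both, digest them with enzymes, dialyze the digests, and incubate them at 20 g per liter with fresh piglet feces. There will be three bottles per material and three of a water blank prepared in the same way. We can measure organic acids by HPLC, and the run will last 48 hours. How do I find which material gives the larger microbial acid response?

Most people would subtract the blank from each material at 48 hours. That difference also contains any gap that existed when incubation began. Infant stool cultures of concentrated food digests often have such gaps despite long dialysis, so expect the possibility with your lighter load and piglet inoculum, and check for it.

Where would the early acid come from? My best guess is the material or its digestion, with some acid staying behind through dialysis. Microbial activity in the minutes before sampling comes a distant second.

1. Prepare both digests and the blank in medium, and take a sample from each of the triplicate bottles before adding feces. Acid found here cannot be the work of the fecal microbes.

2. Inoculate, mix and sample each bottle immediately. These are the essential samples, since each supplies its own bottle's C(0).

3. Sample again at 30 minutes and at 48 hours. A rise over the first half hour tells you that baselines must be drawn without any delay.

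4. Process every sample as it is taken. You can spin 1 mL at 13,000 × g for 5 minutes at 4 °C and freeze the supernatant at −80 °C.

5. As your first attempt at a correction, calculate ΔC = C(48 h) − C(0) for every acid in every bottle. Then subtract the blanks' average ΔC from each feed bottle's ΔC.

6. Report these values with the baselines. Call them net changes, and keep negative ones, because an acid can be consumed faster than it is made.

If the starting gaps prove negligible beside the difference you care about, the simple 48-hour subtraction is adequate. If the baselines are lost, give final concentrations without a production ranking. Otherwise, choose between beet pulp and soybean hulls on their gains beyond the blank's gain.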